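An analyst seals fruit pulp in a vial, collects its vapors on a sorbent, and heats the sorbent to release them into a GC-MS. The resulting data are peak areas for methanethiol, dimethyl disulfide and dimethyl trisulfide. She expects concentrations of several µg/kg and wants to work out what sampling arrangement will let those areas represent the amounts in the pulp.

Each area reflects the amount collected, minus losses, plus anything formed. Methanethiol oxidation lowers its own peak while feeding polysulfides, so coating affinity alone cannot predict recovery. This may explain why steel-cored probes, even with carbon, can miss it. We therefore want area and capacity without exposed steel. Suspend a thin-film SPME device and one glass-jacketed PDMS stir bar in static headspace for 150 minutes at 40 °C, then desorb both together. The mechanism is unproven and reports conflict, so check recovery and conversion using only methanethiol at about 10 µg/kg.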